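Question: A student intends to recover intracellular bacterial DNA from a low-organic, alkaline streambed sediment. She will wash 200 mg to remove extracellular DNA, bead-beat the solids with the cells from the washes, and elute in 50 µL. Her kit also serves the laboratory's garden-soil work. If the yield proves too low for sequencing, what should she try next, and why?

Model answer: The procedure frees its target in the presence of a large excess of other material. Such material is both a source and a possible sink: it carries some target in, but may capture molecules or hinder their release. Neither mechanism has been proved.

Here the sediment supplies attached cells while potentially depressing recovery from all cells present. Poor yield could be mistaken for low biomass, prompting her to load more of the very thing responsible.

She should try lysing the cells without the sediment, since even a standard load can cost more DNA than it brings. She should wash three times in 0.12 M sodium phosphate at pH 8, spinning at 500×g, then pellet the pooled supernatants at 10,000×g for 30 minutes and bead-beat that pellet alone.

Full marks require a check, because findings vary among laboratories and soil can do better with solids included. Replicates spiked with gram-positive and gram-negative cells should be extracted as pellet, solids and both, in identical buffers, with native 16S measured alongside. If adding solids reduces recovery, she should omit them or process them separately.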